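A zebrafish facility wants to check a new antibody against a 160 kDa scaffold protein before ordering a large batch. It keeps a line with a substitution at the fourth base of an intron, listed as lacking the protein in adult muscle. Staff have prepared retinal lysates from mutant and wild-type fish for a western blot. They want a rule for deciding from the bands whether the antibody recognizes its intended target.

The rule follows from how a band is produced.

1. Signal consists of target protein bearing the epitope, plus anything else the antibody binds.

2. An intronic substitution removes no coding sequence. Outside the first two donor positions, it may allow some correct splicing and therefore normal protein.

3. In-frame exon skipping can contribute too, provided the epitope survives. At about 0.11 kDa per codon, losing 30 codons removes roughly 3 kDa, which may be invisible at 160 kDa.

4. These contributions can differ among tissues, so absence in muscle does not imply absence in retina. Expect a mutant band. Rejecting the antibody because of it could mean discarding a good reagent.

5. Separating target from cross-reaction therefore requires retina from a validated deletion, run on the same membrane as the other two samples.

A band missing only from the deletion supports specificity and reveals residual protein. A band in all three suggests cross-reactivity. For a specific band, the fraction remaining is (mutant signal / mutant loading) divided by (wild-type signal / wild-type loading).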